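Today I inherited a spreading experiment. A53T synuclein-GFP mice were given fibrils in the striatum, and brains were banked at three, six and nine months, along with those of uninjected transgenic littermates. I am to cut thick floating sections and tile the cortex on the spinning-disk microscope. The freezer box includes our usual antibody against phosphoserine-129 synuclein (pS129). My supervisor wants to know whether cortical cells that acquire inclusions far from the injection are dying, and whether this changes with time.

The main decision is what counts as an inclusion. My instinct is to require pS129, but a few inclusions in this line lack it, and they often adjoin pyknotic nuclei. I would be filtering out my own outcome. GFP must define them, which is reasonable because the fluorescent bodies correspond to fibrils by electron microscopy.

1. I'll check burden and host cells in a few sections per age, since spread from the striatum takes months.
2. I'll image DAPI at 405 nm, native GFP at 488 nm, a cell marker at 561 nm and pS129 at 640 nm, alternating NeuN, GFAP and Iba1 between neighbouring sections.
3. The uninjected littermates will set size and intensity limits that reject diffuse somatic signal and presynaptic puncta.
4. Without seeing pS129, I'll choose tiles and mark intense, compact or flame-shaped GFP. Cleared nuclear fluorescence is a helpful sign, and roundness isn't required.
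5. I'll trace each somatic inclusion to its nucleus through the stack, then score pyknosis, pS129 and identity in separate passes. Cells without markers stay in.
6. Each mouse gets a ratio of pyknotic hosts to all GFP-defined hosts, also broken down by pS129 and cell type.
7. I'll validate the calls, especially the negatives, with anti-GFP in another channel for autofluorescence, X-34 or ubiquitin for aggregation, and TUNEL or cleaved caspase-3 for death. X-34 overlaps DAPI and needs its own sections.

The link between missing pS129 and pyknosis is qualitative and unexplained. I'll therefore measure the negative fraction q and the pyknosis rates a in negatives and b in positives. Comparing qa + (1 − q)b with b will show what an antibody requirement would have cost.

Any decline over time needs care. Neurons survive around a week with an inclusion, while astrocytes can last months and come to hold most inclusions. Those timings come from cortical seeding in one strongly overexpressing line and may differ here. I'll examine the neuronal fraction before suggesting that toxicity has eased.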